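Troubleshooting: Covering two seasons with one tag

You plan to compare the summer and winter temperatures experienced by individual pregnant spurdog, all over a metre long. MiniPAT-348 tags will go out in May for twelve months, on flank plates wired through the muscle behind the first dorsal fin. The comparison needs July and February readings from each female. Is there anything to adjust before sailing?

Change the attachment site. Wires held only in that muscle can work out, so expect most tags to be shed after approximately six to seven months, leaving you short of February readings.

Locate the first dorsal spine's basal cartilage and the vertebral column in a comparable carcass. Then seat the plates forward, below the fin, with the front wire running flank to flank through that cartilage and clear of the vertebrae. Put the second wire through the muscle behind it. This mounting can last a year on females like yours, so use it on every shark.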